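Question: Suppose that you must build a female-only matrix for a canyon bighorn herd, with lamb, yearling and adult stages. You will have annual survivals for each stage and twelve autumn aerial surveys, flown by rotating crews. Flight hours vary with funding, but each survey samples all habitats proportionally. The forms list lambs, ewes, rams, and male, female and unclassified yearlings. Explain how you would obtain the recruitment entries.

Model answer: Unequal flying time would distort a trend in total counts, but recruitment comes from a ratio, and proportional sampling means that shorter flights mainly cost precision.

More troublesome is that the forms separate classes that observers can barely tell apart. Any quantity that depends on such a boundary shifts with the person drawing it. The sum of the confused classes stays fixed, because whatever leaves one enters another.

From the air, yearlings of either sex resemble ewes, and each crew probably records a different, unknown fraction as such. The evidence is indirect, resting mainly on implausibly low yearling counts. Lambs per recorded ewe would then be too low for true adults, making the herd seem less productive than it is. Balanced male and female yearling counts offer little reassurance, since both can be depleted.

I would therefore define R as lambs divided by the sum of ewes and all three yearling columns. The model must rebuild that same denominator, so R applies once to adult females and twice to yearling females, the second time for the males that the matrix omits. This assumes that surveys encounter yearlings of both sexes equally.

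With lamb, yearling and adult survivals SL, SY and SA, and next autumn's R, the top row is [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA]. The doubled entry belongs in the lamb column because those animals, although they will have produced nothing, will be the yearlings in next autumn's denominator.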